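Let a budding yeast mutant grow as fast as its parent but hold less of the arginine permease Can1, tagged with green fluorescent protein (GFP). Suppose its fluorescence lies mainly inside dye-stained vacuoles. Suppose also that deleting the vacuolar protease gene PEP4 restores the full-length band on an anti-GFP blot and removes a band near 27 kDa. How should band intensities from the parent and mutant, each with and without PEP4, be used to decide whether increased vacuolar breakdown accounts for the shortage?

Call the amount of intact fusion F. At steady state, F equals its synthesis rate divided by the sum of its loss rate constants. Location appears nowhere in that expression, so a rise in F cannot identify a compartment. This matters for the overexpressed adaptor Aly2-GFP in budding yeast lacking the phosphatase Sit4, where PEP4 deletion strongly raises the protein, but in the cytoplasm.

Here the permease is visibly inside vacuoles, so the usual interpretation applies. Each fusion digested there leaves one protease-resistant GFP, which forms the 27 kDa band. Call that amount G, the rate constant for vacuolar delivery and cleavage k, and the rate constant for GFP removal, largely by growth, d.

Then dG/dt = kF − dG. At steady state, G/F = k/d, and therefore G / (G + F) = k / (k + d).

With growth rates equal, a larger fraction indicates faster vacuolar turnover, and its collapse without Pep4 ties cleavage to vacuolar proteases. Calculate the fraction for each lane, and report increased vacuolar degradation of Can1 if the mutant exceeds its parent.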